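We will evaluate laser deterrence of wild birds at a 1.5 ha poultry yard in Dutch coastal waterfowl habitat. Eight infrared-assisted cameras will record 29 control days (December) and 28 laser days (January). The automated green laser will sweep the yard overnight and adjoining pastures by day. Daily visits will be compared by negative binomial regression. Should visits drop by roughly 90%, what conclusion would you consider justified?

Your comparison changes the month along with the laser, so the main question is whether January would have been quieter anyway. Season alone would need to cut visits tenfold. Both months fall within the main wintering period on the Dutch coast, when waterfowl are normally abundant, so ordinary turnover is unlikely to do that. Prolonged frost, snow or altered flooding could move local birds substantially, and the regression cannot separate that from treatment. Weather records and regional counts would help reveal such an event.

Camera misses cancel only if a similar fraction is missed in each period. With the same cameras, little vegetation growth and only roughly half an hour's difference in average daylight, that is reasonable. Fog or dirty lenses severe enough to hide nine visits in ten would be obvious in the footage.

Barring such a disruption, you would be justified in concluding that the laser very probably reduced visits substantially at this yard in winter, especially if the fall coincides with switch-on. Report 90% as the observed before-and-after reduction, since its confidence interval omits uncertainty about the month effect. It applies to the combined yard and pasture regime over four weeks, leaving longer-term habituation untested.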